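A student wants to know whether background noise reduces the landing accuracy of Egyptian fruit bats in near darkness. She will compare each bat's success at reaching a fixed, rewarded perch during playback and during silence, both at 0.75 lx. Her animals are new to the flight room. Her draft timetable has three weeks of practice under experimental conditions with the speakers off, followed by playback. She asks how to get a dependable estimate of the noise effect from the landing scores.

Question 1. Which change matters most to her estimate?

Answer: She should train the bats in a lit room first and only afterwards retrain them at 0.75 lx. Measuring a decline requires reliable baseline landings, and naive bats started in dim light may never provide them within her timetable. Few or none are likely to qualify in about 100 trials each, so adding animals is a poor remedy. The probable, unproven reason is that this species learns a room by sight and draws on that memory when light is scarce.

Question 2. How does she establish the baseline?

Answer: She installs the speakers and perch in their final positions, marks the perch's place exactly, and sets out inaccessible food elsewhere to control for scent. At about 28 lx, the bats fly freely until they locate the reward. Lit releases from varied points follow, with three-minute rests after landings, until each bat achieves 80% on two days in a row. She then dims the unchanged room and starts playback for each bat only when it meets that criterion again. The timetable must be flexible, since brief lit experience may mean slower transfer. Extra lit practice and gradual dimming are untested but reasonable responses to a stall. She counts landings after multiple approaches as successes and lists direct ones separately, expecting a baseline near 80% with more circling. As the procedure rests on little evidence, she should verify it against her daily scores.

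Question 3. If noise has little effect, does that show that sonar resists interference?

Answer: It does not, because the bats may be relying on memory, and some vision may remain at 0.75 lx. She can probe memory by offsetting the perch about 15 cm on at most one mid-session trial daily, analysed apart from the main comparison. Flights or clicks aimed at the usual position point to memory. Her conclusions will concern performance at a familiar perch, since lit training cannot reveal how bats learn without sight.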